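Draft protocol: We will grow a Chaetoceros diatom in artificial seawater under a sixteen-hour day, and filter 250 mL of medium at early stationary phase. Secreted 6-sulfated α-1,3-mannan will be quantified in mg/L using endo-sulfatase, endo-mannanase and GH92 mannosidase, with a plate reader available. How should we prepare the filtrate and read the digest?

Comments: The target is a dilute part of a mixture, and enzymes must act on it before anything registers. Enzymes often falter among a sample's other contents. USER II, which opens hairpin adapters for sequencing, works poorly in a completed ligation until column cleanup, probably through inhibition by leftovers.

Simply concentrating and desalting would likewise keep the diatom's other polymers, and could make a productive culture read zero. These enzymes can be entirely inactive on such material, possibly because sulfated glycans bind them, leaving any negative inconclusive.

1. Use anion exchange, starting with a 1.35 M NaCl wash and 2.5 M elution. Confirm the mannose-rich fraction by acid hydrolysis, and desalt.
2. Digest alongside a heat-inactivated control.
3. Measure reducing sugars against digested pure mannan. The product is mostly mannose-6-sulfate, so a mannose assay would need an exo-acting sulfatase.
4. Divide the eluted mass by culture volume and by measured recovery, typically about 0.8.
5. Check any negative by comparing mannan spikes in eluate and buffer.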